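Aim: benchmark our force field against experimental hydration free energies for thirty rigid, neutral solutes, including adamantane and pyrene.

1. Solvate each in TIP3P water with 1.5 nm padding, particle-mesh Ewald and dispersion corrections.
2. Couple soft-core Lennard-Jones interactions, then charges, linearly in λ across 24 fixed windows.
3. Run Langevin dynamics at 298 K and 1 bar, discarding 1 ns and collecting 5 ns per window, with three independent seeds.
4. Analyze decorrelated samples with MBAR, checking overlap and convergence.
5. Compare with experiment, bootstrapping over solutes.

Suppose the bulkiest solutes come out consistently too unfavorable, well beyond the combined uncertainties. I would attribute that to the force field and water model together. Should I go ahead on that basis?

An error that grows with solute size points toward cavity formation or dispersion, so I am asking whether the procedure could distort either while still appearing converged.

The strongest candidate is slow water rearrangement as the soft-core solute appears. A large cavity can switch between wet and dry states over a narrow range of λ, and seeds started alike could all remain in one state while showing acceptable overlap. That is a real concern for buried pockets and much larger solutes. Adamantane and pyrene, however, are small, rigid and fully exposed, with no interior that traps water. Their hydration shells should reorganize in roughly picoseconds to tens of picoseconds, far below the 5 ns collected. With that sampling, a poorly bridged region among the 24 windows should show up as weak overlap. Linear spacing may be inefficient, but it does not change the converged answer.

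Missing long-range attraction would also make bulky solutes too unfavorable, and no convergence check would reveal it. The stated dispersion corrections address that. Periodic artifacts should be small for neutral molecules with 1.5 nm of padding, and establishing the Lennard-Jones cores before adding charges prevents water from collapsing onto bare charges. Rigidity leaves little room for missed conformations.

Experimental values for poorly soluble, involatile compounds can be less reliable, but a consistent discrepancy well beyond the combined uncertainties is hard to explain that way. Meanwhile, weak solute-water attraction, missing polarization and TIP3P's cavity cost all belong to the model being tested. The benchmark cannot apportion blame among them, and your conclusion doesn't attempt to.

I would go ahead as planned. The risk that a sampling or setup artifact produces this trend seems low, and I am fairly confident in attributing it to the force field and water model together.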